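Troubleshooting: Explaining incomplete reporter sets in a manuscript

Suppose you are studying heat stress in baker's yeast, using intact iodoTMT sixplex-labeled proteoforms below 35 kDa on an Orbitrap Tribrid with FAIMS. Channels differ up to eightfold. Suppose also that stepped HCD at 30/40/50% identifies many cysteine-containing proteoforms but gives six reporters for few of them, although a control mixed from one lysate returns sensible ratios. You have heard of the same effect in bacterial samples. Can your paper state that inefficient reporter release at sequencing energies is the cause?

You can call it the leading explanation, but stating it as fact would go too far.

The effect in bacteria can be stated directly. For small E. coli proteoforms with an eightfold channel spread, stepped HCD gives complete reporters for about a quarter of cysteine-containing identifications. Surviving ratios in a single-lysate mixture remain accurate, so your control does not rule out heavy losses. Separate sequence and reporter scans raise the share to about 60% and double the number quantified, with about 30% fewer identifications. That change both raises the energy and gives the reporters their own scan, which could itself make faint signals easier to detect.

Two scans are the sensible starting point for yeast because they require no further sample preparation. Check the benefit as follows.

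1. Prepare one labeled yeast pool at the channel ratios of your experiment.
2. Run it with your stepped method.
3. Run the same amount with two MS2 scans per precursor, using CID at 25% for identification and HCD at 80% for reporters.
4. In each run, count proteoforms that contain cysteine and show all six reporters. Those without cysteine have no tag and cannot be quantified.
5. Compare these counts, along with their shares of cysteine-containing identifications.
6. If both runs do badly, inspect the weakest channels, the loading and the labeling.

Use two scans for the heat stress samples unless the stepped scan quantifies just as many or identifications are your priority. In the paper, report your own counts as findings, and word the explanation this way: "Incomplete reporter sets most likely reflect inefficient release at the collision energies used for sequencing."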